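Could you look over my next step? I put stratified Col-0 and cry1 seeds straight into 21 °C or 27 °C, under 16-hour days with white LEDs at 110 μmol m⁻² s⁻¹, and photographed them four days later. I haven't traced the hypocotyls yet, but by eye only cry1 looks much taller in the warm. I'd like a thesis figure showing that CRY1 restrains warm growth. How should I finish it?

Add two regimes before writing that caption. In bright long days, CRY1 masks the response of young seedlings, so your settings favor exactly the pattern you see. Elsewhere, the ranking can flip.

First, repeat your four-day assay at about 10 μmol m⁻² s⁻¹. Dimming only to 40 can leave you with half the dim-light response. Second, work at 100, keeping everything at 21 °C for four days and then giving half the plates four days at 27 °C. Col-0 should respond strongly in both, with cry1 now showing the smaller percent gain. Hold day length fixed throughout, because 8-hour days can let Col-0 roughly triple in bright light without pre-growth.

Trace 30 or more seedlings per group in each of three biological replicates. Plot mean lengths alongside 100 × (warm − cool)/cool, and put intensity, schedule and photoperiod in the claim itself.

The reversal is not widely replicated, so let these plates check it under your LEDs. Even if it appears, it won't prove that CRY1 promotes warm signaling, because a taller baseline also shrinks a percentage.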